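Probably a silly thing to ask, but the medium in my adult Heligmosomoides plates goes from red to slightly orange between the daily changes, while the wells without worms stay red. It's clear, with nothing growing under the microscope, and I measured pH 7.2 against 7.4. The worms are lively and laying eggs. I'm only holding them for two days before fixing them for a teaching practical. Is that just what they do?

Yes, that's just what they do. Adult worms release acidic metabolic products, which nudge phenol red towards orange, and that's why the empty wells stay red. A drop from 7.4 to 7.2 is harmless, and clear medium with lively, egg-laying worms is what you want to see.

Carry on with the daily changes and fix them as planned. If a crowded well ever turns yellow, give it more medium or split the worms between wells.

For the practical, rinse them in saline and fix in hot 70% ethanol (about 60°C, warmed in a water bath). They tend to stay coiled, so tease apart any tangles beforehand to give the students individual males and females to compare.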